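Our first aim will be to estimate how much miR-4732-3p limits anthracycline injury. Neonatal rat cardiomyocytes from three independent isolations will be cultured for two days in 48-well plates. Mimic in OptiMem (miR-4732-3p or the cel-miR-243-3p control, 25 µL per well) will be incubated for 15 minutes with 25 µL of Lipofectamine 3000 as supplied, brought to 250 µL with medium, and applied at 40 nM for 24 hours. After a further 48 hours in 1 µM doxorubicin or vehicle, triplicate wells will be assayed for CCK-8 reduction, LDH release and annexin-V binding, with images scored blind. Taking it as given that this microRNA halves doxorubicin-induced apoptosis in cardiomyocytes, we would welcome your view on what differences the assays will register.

The comparison depends on the cardiomyocytes being healthy when doxorubicin is added. Lipid transfection always costs primary cells some viability, and ordinarily the control mimic accounts for this because both groups bear the same modest injury.

Here, however, each well receives 25 µL of undiluted Lipofectamine 3000 in 250 µL, or 10% by volume. A usual amount for a 48-well plate is roughly 0.5 µL, so this is about a fiftyfold excess, left on sensitive cells for 24 hours. That much cationic lipid should disrupt membranes and kill or detach most of them. Sharing the injury between groups cannot help when so few healthy cells remain to be protected.

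The volume was probably meant to describe reagent already diluted in OptiMem. The protocol should specify roughly 0.3 to 0.75 µL of reagent made up to 25 µL, with a pilot titration against untransfected cells to confirm viability and uptake.

As written, expect CCK-8 signals near background in all transfected groups, including those given vehicle, and widespread annexin-V binding among the remaining cells. Much of the LDH will escape during transfection and be discarded if the medium is changed, so later readings may be misleadingly low. The assays are unlikely to register any interpretable difference between miR-4732-3p and control, even though the microRNA truly halves doxorubicin-induced apoptosis.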